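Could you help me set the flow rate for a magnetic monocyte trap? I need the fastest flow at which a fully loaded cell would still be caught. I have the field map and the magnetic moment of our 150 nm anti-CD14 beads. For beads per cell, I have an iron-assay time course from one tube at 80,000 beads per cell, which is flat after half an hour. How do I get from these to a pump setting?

Establish the full load first, because magnetic force, and hence allowable flow, scales roughly with bead count. Your plateau may be only half the maximum. Even with most beads free, the few that bind well may have run out.

1. Prepare five tubes, each with a million cells in 100 µL of cold PBS/BSA, to receive one to five rounds.
2. In each round, add 80,000 fresh beads per cell, incubate for 30 minutes at 4°C with occasional mixing, spin at 300 × g for 10 minutes, and discard the liquid.
3. Wash twice and measure iron. Treat antigen-negative cells identically, since background builds up too.
4. Use the count n at which another round adds nothing.

Support for this comes from few bead products, so also run one incubation with the same total beads and time.

Then calculate drift speed as v = nF/(6πηR), with F the force per bead, η the viscosity and R the cell radius. Choose a flow that gives cells time to reach the wall, and label your working samples the same way.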